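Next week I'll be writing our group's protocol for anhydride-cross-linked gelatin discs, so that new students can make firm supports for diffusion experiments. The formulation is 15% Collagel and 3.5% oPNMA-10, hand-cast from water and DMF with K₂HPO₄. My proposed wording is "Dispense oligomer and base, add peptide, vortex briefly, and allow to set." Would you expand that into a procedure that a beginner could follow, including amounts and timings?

The swollen stiffness of these gels depends on how the phosphate is mixed in, as well as on the amounts. Your proposed sentence describes the order that gives weaker gels, so students could follow it perfectly and still make softer supports than they should. Build the protocol around a clear peptide and phosphate premix, with the oligomer as the final addition. I suggest this wording.

1. Have three solutions ready: aqueous Collagel at 37.5% (w/v), K₂HPO₄ at 0.87 M, and oPNMA-10 at 7% (w/v) in DMF. Read the salt's label carefully, as K₃PO₄ makes weaker gels even by this procedure.
2. Measure out 160 µL of Collagel and add 40 µL of K₂HPO₄. The premix contains 30% peptide and 174 mM phosphate. A white precipitate is normal at this point.
3. Start a timer and mix thoroughly for a minimum of 30 s. Hold the liquid up to the light. If it is still cloudy, continue mixing until it is clear.
4. Add 200 µL of oligomer to the clear premix, which halves the concentrations in step 2, and shake for 5 s.
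5. Leave the mixture to set in a glass vial with a flat bottom. At 20 °C, expect the storage modulus to reach 1 kPa in about seven minutes. If you are used to the organic base NMPO, allow roughly triple your usual gelation time.
6. Dry the disc in ambient conditions for two days, then at 600 mbar for a third day.
7. Wash it in phosphate-buffered saline for three days.

A hurried beginner may be tempted to shorten step 3, so print it in bold. Put a box on the batch record that reads "Mixed for at least 30 s and clear," and have students tick it before they pick up the oligomer.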